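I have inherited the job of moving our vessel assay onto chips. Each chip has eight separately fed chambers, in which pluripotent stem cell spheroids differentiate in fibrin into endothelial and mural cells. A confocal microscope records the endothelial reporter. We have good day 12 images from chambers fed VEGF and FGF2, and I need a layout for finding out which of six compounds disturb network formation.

Six compounds and two controls would fill a chip neatly, but would test only one way of making vessels. These are still mixed spheroids, and they probably supply their own growth factors. Supplements favor outward sprouting, while unsupplemented networks start inside the spheroids and end up about as extensive. A compound can wreck one and largely spare the other.

I will therefore split each chip. After induction, from day 2 to day 12, four chambers get basal medium and four get 50 ng/mL VEGF plus 20 ng/mL FGF2. Each half carries a vehicle control and the same three compounds, so one full replicate takes two chips.

Feeding through channels could wash out secreted factors, so I must first confirm that both media support networks here and that supplements increase day 6 sprouting.

At day 12, I will compare area and branching with vehicle from the same half, noting sheets and rounded cells separately. A hit in either half counts. Before calling it medium-dependent, I will test the compound-by-medium interaction across independent differentiations.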